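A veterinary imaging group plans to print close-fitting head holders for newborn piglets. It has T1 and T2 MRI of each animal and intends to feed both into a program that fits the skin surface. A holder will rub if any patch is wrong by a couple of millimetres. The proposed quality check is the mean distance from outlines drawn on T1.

Question 1. Could a surface pass this check and still make a poor holder?

Yes. A small, badly placed region contributes little to a mean. In human newborn MRI, adding T2 can worsen exactly these local errors against T1 tracings, for reasons that remain unsettled. That is known for one fitter and one 3 T protocol, so in piglets it is a risk to test.

Question 2. What alternative should the group try first?

It should threshold T1 automatically, maximising w0 × w1 × (m0 − m1)², where w denotes the fraction of voxels on each side and m their mean intensity, and then fill the boundary in three planes. In human babies this can give much smaller worst errors than T1-only fitting at a similar mean. Uneven brightness or bright objects touching the animal could spoil it.

Question 3. How should the group choose?

It should confirm alignment, then run thresholding, T1-only fitting and two-contrast fitting on three or four piglets spanning its ages. Where they disagree by over 1 mm, it should trace slices on both contrasts. It should print from the locally most accurate method, admitting T2 only if it helps against both tracings.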